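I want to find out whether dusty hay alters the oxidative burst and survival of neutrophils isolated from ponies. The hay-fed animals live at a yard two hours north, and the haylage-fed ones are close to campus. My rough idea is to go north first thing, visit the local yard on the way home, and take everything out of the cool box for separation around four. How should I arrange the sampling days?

Before anything else, I need to shorten and equalise the wait between needle and separation. My route would give all the hay-fed ponies the oldest blood, and the cool box may not protect it. In healthy heifers, blood at 4°C yields about 90% viable neutrophils up to three hours, but about 80% and a weaker burst at six. I can't assume that ponies share those timings, so I'll check.

I'll take duplicate tubes from a few local ponies. One will be separated at once, and its partner will ride in the car for the equivalent journey and sit out my longest planned wait. Both get the burst assay plus annexin V and propidium iodide, with only double-negative neutrophils counted as viable. If they disagree enough to matter, I'll first try cutting the wait, perhaps by borrowing a bench up north.

For now I'll book separate trips, keep the tubes at 4°C and aim to start within three hours of the first pony. I'll log every delay and hold the local tubes for a matching time.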